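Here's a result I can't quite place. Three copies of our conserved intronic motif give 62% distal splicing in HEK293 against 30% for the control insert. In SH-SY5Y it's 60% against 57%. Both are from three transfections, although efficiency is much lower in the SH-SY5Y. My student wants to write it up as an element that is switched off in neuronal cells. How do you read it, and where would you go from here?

I wouldn't call it switched off yet. The motif construct gives about 60% in both lines, and what changes is the control, from 30% to 57%. My best guess is that SH-SY5Y already favors the distal site, leaving little for the motif to add if this reporter plateaus near 60%. Alternatively, your control insert may itself suppress the proximal site in SH-SY5Y, making an active motif look inert. Even published neutral inserts can contain intronic elements if screened only for exonic ones. Lower reporter expression may also shift the baseline.

First, check the control and its cloning junctions against intronic and exonic motifs. Then run it with the empty reporter, about six unrelated, screened inserts of the same length and a point-mutated motif in both lines, alongside a known strong element that promotes distal splicing. You need several inserts because screening can miss active ones. If only the original control is high in SH-SY5Y, that insert is the problem, so use the average of the new inserts as your baseline. If all the negatives are high and the strong element also stalls near 60%, suspect a ceiling, and weaken the distal site to bring the baseline to about 30%.

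In the same experiment, titrate the plasmid down tenfold in HEK293, keeping total DNA constant with carrier. Low efficiency alone shouldn't change a ratio, but expression per cell can. Include no-RT controls and keep PCR cycles modest.

If the motif still does nothing where a positive control works, your student has a case, which I would confirm in a second neuronal model. For now, write that it increases distal splicing in HEK293 and is indistinguishable from this control in SH-SY5Y, where its activity is unresolved.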